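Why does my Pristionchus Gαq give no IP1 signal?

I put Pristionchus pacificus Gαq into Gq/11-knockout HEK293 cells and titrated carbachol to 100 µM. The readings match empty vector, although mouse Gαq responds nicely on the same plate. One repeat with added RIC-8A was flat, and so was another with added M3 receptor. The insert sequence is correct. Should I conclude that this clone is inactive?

Best answer: Not yet, because you haven't supplied RIC-8A and M3 together. Poor folding and weak receptor coupling might each keep the signal undetectable, so fixing just one would show nothing. That explanation is unproven, and other labs report mixed outcomes, so test it yourself.

Transfect a 10 cm dish with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector. Look for a dose-dependent response exceeding the same mixture without Gαq in three independent transfections. If it remains flat, examine expression and localization before declaring it inactive.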